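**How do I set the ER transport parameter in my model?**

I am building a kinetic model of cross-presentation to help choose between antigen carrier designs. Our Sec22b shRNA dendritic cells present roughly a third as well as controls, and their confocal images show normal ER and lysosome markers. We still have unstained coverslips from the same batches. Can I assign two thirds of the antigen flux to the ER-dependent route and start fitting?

**Best answer:** First stain those coverslips for Sec22b, IRAP and syntaxin 6, image at fixed, nonsaturating settings, and plot both markers against each cell's leftover Sec22b. They identify storage endosomes, which the knockdown can largely remove while your existing stains stay normal. Without IRAP, phagosomes mature faster and cross-presentation suffers despite continued ER delivery.

If both track Sec22b downward, two thirds may be too high by an unknown amount, so constrain transport with phagosomal calnexin measurements. Preserved markers make this confounder unlikely. It rests on limited evidence, so confirm any loss by Sec22b knockout.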